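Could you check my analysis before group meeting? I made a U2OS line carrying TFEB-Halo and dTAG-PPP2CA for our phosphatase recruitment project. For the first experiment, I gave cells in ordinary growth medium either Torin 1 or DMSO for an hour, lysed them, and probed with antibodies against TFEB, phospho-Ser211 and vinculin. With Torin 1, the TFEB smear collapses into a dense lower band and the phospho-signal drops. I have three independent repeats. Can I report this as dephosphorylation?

Yes, the ordinary reading is right. Halo fusions need extra care when cells receive a chloroalkane bridge such as PhosTAC7 or HDPIC. Those compounds can deplete the tagged protein, so its phospho-signal falls without any detectable phosphate removal. Your cells received only Torin 1, an mTOR inhibitor that engages neither tag. A dense lower band is what you should expect when mTORC1 stops phosphorylating TFEB and cellular phosphatases carry on working.

Quantify it as usual.

1. Choose unsaturated exposures and subtract local background.
2. Box the entire TFEB signal in each lane, including the upper smear, and check loading against vinculin.
3. Divide phospho-Ser211 by total TFEB, then express each ratio relative to the DMSO sample from the same repeat.
4. Plot all three repeats beside a blot showing the shift.

Report that mTOR inhibition causes net dephosphorylation of TFEB-Halo. That conclusion needs no new tags or cell lines, and it shows that your fusion still responds to its upstream kinase.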